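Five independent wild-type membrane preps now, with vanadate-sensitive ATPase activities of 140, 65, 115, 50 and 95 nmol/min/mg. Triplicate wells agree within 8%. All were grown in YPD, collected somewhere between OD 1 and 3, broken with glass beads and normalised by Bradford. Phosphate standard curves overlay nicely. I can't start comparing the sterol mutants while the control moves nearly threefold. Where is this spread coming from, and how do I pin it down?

My best bet is the state of the cells at harvest, particularly their glucose status. Most of this activity is normally Pma1, which is activated severalfold by glucose and loses that activation within minutes of washing in water or buffer. Variable handling time could explain your whole spread, and harvesting anywhere from OD 1 to 3 adds differences in growth state. Your triplicates and standards suggest the detection is fine.

Harvest at one density, say OD 1.0 ± 0.1, after at least three doublings in fresh medium. Then set the activation state deliberately: wash, resuspend in buffer with 2% glucose for ten minutes at 30 °C, collect quickly and lyse without another wash. Lyse cold, with protease inhibitors and glucose in the buffer.

Were some preps frozen before assay? Frozen storage can roughly halve Pma1 activity in crude membranes, even with glycerol, compounding any loss from starvation. Assay on the day of preparation, or compare fresh and thawed portions first, since the loss may be smaller at −80 °C.

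The next suspect is membrane composition. Variable bead beating and pellet carryover change how much of the Bradford protein is plasma membrane. Fix the cell mass, bead volume, beating cycles and spins, cool between bursts, and homogenise the final pellet thoroughly. Bradford also reads membranes unevenly, so remeasure all five together using BCA with SDS, provided the buffer has no interfering reductant.

The quickest way to separate these causes is to run equal protein from your five existing preps on one gel, warmed at 37 °C rather than boiled, and quantify Pma1 at about 100 kDa by Coomassie or blot. Reassay them together too, which removes differences between assay days, though storage may have lowered them unequally. If activity tracks the band, the problem is enrichment or protein measurement. Similar bands with different activities point to activation state or damage during preparation or storage. Check your notes for a trend with harvest OD or freezer time as well.

Then make three independent preps with the fixed protocol, aiming for agreement within 15 to 20%. Include parallel wells with 40 µM oligomycin, with azide throughout, and subtract the oligomycin-sensitive rate from the vanadate-sensitive rate, since vanadate also inhibits ABC transporters. If enrichment still varies, purify plasma membranes on a sucrose step gradient. Process a wild type alongside every set of mutants, and report activity per Pma1 as well as per milligram, since sterol changes can alter both its trafficking and its fractionation.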